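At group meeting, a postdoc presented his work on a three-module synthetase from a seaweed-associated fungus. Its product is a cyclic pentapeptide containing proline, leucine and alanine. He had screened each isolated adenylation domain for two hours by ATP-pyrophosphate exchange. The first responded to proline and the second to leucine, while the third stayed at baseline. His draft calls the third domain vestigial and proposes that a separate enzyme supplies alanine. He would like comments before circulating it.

Exchange counts come from the back reaction, in which pyrophosphate converts an adenylate into ATP again. A domain that makes its adenylate almost irreversibly can be fully functional and still sit at baseline. The word "vestigial" is therefore premature, although the two clear profiles need no further screening.

The essential addition is hydroxylamine trapping of the third domain, because this reports forward activation. Alanine is the obvious suspect, but he should test the complete panel to establish a preference.

He should assemble 300 µL mixtures of enzyme (10 µM), amino acid (5 mM), ATP (10 mM), MgCl₂ (15 mM), hydroxylamine (150 mM) and Tris (75 mM), all adjusted to pH 8. Following 16 hours at 30 °C, each receives 300 µL of ferric chloride hexahydrate (10%) and trichloroacetic acid (3.3%) in 0.7 M HCl. He can then pellet the protein and read the liquid at 540 nm.

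Every substrate needs its own enzyme-free blank subtracted, and any ready-made hydroxamates are better assessed by mass because they bind iron unaided. Dividing each net reading by the largest and multiplying by 100 gives the ranking. The top candidate counts only if it plainly beats a reaction lacking amino acid, and a close finish calls for initial rates.

He should next incubate a version carrying its phosphopantetheinylated thiolation domain with the candidate, ATP and magnesium, and measure the intact protein. Alanine would add 89.09 − 18.01 = 71.08 Da per residue. With three modules making five residues, one domain may contribute repeatedly, and generous substrate could yield only multiples of that shift. Holding amino acid and ATP to around two equivalents per protein should expose single loading, after which he can revisit the product's composition.

A positive result would not prove irreversibility, since trapping also uses more enzyme and time. A second negative would justify examining panel coverage, folding and boundaries, perhaps with the upstream condensation domain restored.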